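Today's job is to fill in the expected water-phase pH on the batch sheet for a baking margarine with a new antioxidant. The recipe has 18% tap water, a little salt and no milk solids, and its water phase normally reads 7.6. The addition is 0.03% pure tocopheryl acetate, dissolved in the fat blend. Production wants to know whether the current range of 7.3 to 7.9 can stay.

Can I reason from the named compound? That fails with some commercial water-soluble tea extracts, where most of the powder is something else and may include enough acid to bring the water near pH 4. Here the ingredient is pure tocopheryl acetate, so the named compound is the whole preparation. It stays in the fat and has no group that ionises at this pH. Its chemistry therefore gives me the answer. I will enter about 7.6, keep the current range and leave the batch to its routine pH check.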